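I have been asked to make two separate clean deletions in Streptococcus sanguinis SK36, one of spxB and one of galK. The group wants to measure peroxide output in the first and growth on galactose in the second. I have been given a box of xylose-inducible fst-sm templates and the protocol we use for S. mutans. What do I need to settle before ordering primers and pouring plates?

I should use the XylR(A7T) cassette, IFDC4, for spxB and arrange another selection method for galK.

Grabbing whichever template works in S. mutans would be a mistake, since A7T and A7S are both strong there. At spxB in SK36, A7T gives about a thousandfold selection and A7S only about fiftyfold. At that locus in S. gordonii DL1, A7S essentially does nothing. Perhaps the residue changes how tightly XylR represses, but that is untested.

For spxB, then, I need no allele comparison. I will sequence the whole cassette once it is inserted, because it can mutate along the way, and select replacements on 1% (wt/vol) xylose.

I cannot carry that confidence over to galK. In practice A7T fails there in SK36, and so does a parE cassette. Whatever I substitute, I will plate several independent insertion clones with and without selection, next to the parent and a working strain. I will start spxB now and attempt the galK replacement once a clone grows normally unselected and drops roughly a thousandfold under selection.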